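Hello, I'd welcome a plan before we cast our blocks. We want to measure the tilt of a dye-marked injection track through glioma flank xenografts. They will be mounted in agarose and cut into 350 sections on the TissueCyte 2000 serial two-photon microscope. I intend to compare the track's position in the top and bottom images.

Those two images slip relative to each other by up to a few hundred microns in TissueCyte 2000 runs on agarose-mounted tumours, even with adjacent planes only about 20 μm out. You would read that as tilt.

Put 90 μm fluorescent agarose spheres around each tumour. Their slices should be concentric, so use their centre displacements to fit plane offsets, and graph x and y against depth. Where all sides agree, subtract the offsets and test for residual lean in beads you didn't fit. Finally, corroborate the track's angle with a separate scan taken before cutting.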